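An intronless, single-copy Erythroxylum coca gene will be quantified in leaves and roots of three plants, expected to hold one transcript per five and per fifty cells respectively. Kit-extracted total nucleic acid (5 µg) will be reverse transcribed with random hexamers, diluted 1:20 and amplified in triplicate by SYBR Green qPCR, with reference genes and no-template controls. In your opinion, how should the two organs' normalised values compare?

SYBR Green reports double-stranded product, whatever template it came from. The input here is total nucleic acid, no DNase step is described, and an intronless gene gives the same amplicon from genomic DNA as from cDNA. Melting curves cannot separate the two, and no-template controls will stay clean.

The question is how much each template contributes. A diploid cell carries two gene copies, or four amplifiable strands. Even perfect reverse transcription would add only about 0.2 cDNA strands per leaf cell and 0.02 per root cell. Assuming similar recovery of DNA and RNA, the totals are roughly 4.2 and 4.02, so genomic DNA supplies at least 95% of the signal. The 1:20 dilution reduces both equally. If the gene were entirely silent, the curves would look almost the same.

Normalisation cannot remove this background. Abundant reference transcripts will mostly report RNA, so the normalised value becomes essentially genomes per unit of reference transcript. Any organ difference would mainly reflect RNA content per cell, ploidy or extraction.

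The two organs should therefore look roughly alike, at about 1.05-fold if reference expression per genome is equal, and the real tenfold leaf excess will be hidden. The extracts need DNase treatment, preferably with poly(A) enrichment, and each needs a control without reverse transcriptase. That control should amplify at least five cycles later than its cDNA, which in roots requires removing more than about 99.98% of the genomic DNA.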